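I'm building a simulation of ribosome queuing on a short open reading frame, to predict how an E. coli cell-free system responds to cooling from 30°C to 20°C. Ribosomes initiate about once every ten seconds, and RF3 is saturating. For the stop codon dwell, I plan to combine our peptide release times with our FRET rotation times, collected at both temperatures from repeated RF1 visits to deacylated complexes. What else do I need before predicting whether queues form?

Replace that dwell first, because it could reverse your prediction. Repeated visits sample ribosomes that are already activated. One that has just finished its peptide must first undergo a slow activation, which neither release chemistry nor RF3 supply accounts for. At 20°C, expect rotation after about 15 s for a 13-residue peptide and 30 s for a very short one. Both exceed your initiation interval, whereas your sum would suggest a clear stop codon. At 30°C the wait is only about 1 s.

1. Prepare complexes bearing your own peptide on tRNA at your own stop codon. The values above may not transfer to longer products or other codons.
2. Deliver RF1 with saturating RF3 under tight temperature control. At 20°C, film for six minutes at 10 frames per second, with dye lifetimes near 300 s so that long waits survive.
3. Average the time to rotation for first bindings only.
4. Enter that mean in the model, with RF1 arrival, RF1 departure, and ribosome recycling as separate steps. Peptide release is already inside the measured interval, so do not add it again.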